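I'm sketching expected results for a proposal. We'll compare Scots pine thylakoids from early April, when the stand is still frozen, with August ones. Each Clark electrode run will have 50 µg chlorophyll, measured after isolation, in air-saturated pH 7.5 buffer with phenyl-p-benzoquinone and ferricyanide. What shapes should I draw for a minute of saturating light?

Seasonal differences in needle pigment are the obvious concern, but loading equal measured chlorophyll keeps those from changing how much you add.

What shapes the traces is that one pool is open to both filling and draining. A sensor in such a pool shows whichever is winning. A strong source looks weaker than it is, and a weak source can be hidden altogether.

Your source is photosystem II, and the drain is a light-driven oxygen uptake that, in pine, carries on despite those acceptors and increases with cold acclimation. For the plan as written, draw August rising and then bending over, perhaps at 30 seconds, and April going down. Readers would infer a complete spring shutdown, although those membranes still make oxygen.

Propose an oxygen-free start instead, which leaves the drain little to work on. Bubble nitrogen through the closed chamber until it reads zero, and add the thylakoids in darkness. They bring some oxygen, so carry on for the 8–10 seconds needed to regain zero. Turn off the gas, seal without bubbles and illuminate at once, handling both seasons alike. You can then draw two rising traces, with April's net one-minute yield at very roughly two-fifths of August's. That proportion rests on limited evidence, so offer it as a guide, and plan to calculate rates from the early linear portions.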